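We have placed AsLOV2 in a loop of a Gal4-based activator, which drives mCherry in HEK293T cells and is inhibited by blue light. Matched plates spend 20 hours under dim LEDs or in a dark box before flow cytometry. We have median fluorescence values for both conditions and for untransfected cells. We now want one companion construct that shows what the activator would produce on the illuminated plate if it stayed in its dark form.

The customary choice is C450V, but blocking the flavin adduct does not necessarily block signaling. The data show what a control must do instead.

Measured fluorescence is autofluorescence plus reporter accumulated throughout the exposure. Subtracting untransfected cells isolates the reporter, giving R = (dark − background)/(light − background). A locked protein is equally active on both plates, so R should be near one.

Light acts through the flavin, then Gln513, then the Jα helix. Without Cys450, flavin photoreduction may still feed this relay, and a sensitive reporter may magnify the effect. The lit mimic I532E/A536E only partly reproduces the lit state. In a switch with a range above a hundredfold, either mutant can retain roughly twentyfold.

It follows that you should interrupt the relay with Q513L (full-length phototropin numbering). Run it, the parent and the insert-free activator in darkness and under the full exposure. Because a dead protein also gives R near one, require output resembling the parent's dark level too. The mechanism is unproven and findings vary among labs, so perform this check for every fusion.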